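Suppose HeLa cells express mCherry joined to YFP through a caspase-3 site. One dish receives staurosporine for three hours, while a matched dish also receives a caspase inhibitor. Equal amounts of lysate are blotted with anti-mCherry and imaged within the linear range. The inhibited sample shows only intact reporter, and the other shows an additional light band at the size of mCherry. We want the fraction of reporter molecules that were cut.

The usual calculation is r = P/(P + U), where P and U are the product and uncleaved signals. Its flaw is the assumption that both species yield equal signal per molecule. Free mCherry can yield far less, enough to put r five or more times below the truth.

Let a lane contain N reporter molecules, of which a fraction f are cut. Each must transfer, stay on the membrane and bind antibody to be seen. Combine these effects into a response a for the fusion and b for free mCherry. Then U = aN(1 − f) and P = bNf. Both signals are linear in N whatever a and b are, so linearity cannot show that the responses match.

Writing k = b/a gives P/U = kf/(1 − f), which rearranges to

f = P/(P + kU).

This equals r when k is 1. If k were 0.1, cutting half the molecules would give an r of only 9%.

To obtain k, load equal amounts of fully cleaved and uncleaved reporter on the sample membrane. Their signals are bN and aN, so k = P(fully cleaved)/U(uncleaved).

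The model supplies three checks. First, the inhibited lane gives aN, so f = 1 − U(treated)/U(inhibited), with no dependence on b. This is imprecise for small f and includes nonspecific degradation, but precursor loss far above product gain points to a small k.

Second, anti-GFP detects the YFP half, which shares the same f but has its own response. Unequal ratios from the two antibodies therefore reveal bias. Equal ratios are less decisive, since similarly sized fragments might be lost alike.

Third, FRET loss scaled between uncleaved and fully cleaved controls estimates f without any transfer.

The algebra does not predict k, and the evidence for low values is slim, so measure it yourself. Without these checks, report r as a share of signal that may greatly understate cleavage.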